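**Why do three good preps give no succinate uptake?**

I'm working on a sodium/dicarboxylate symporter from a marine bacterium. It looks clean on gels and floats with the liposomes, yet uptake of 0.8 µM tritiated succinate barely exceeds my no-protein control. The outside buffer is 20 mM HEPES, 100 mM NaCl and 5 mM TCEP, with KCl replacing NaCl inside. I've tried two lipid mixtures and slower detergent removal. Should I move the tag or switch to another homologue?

**Best answer**

Try it without the TCEP before you clone anything. TCEP is a tricarboxylate, and at 5 mM it can silence a healthy dicarboxylate transporter. It looks too big, but these sites seem to need just two suitably spaced carboxylates, with the remainder sticking out into water. You have about 6,000 times more TCEP than succinate, and changing lipids or tags leaves that untouched.

1. Remake both buffers without reductant, or with 5 mM β-mercaptoethanol if you need one. Check your purification solutions for other compounds with multiple acidic groups too.
2. If uptake returns, add back 0, 0.1, 0.5, 2 and 5 mM TCEP, with empty liposomes at each level. Measure the final pH, because the hydrochloride is strongly acidic, and equalise sodium and potassium. Use only a level that preserves the initial rate, probably 0.5 mM or less.
3. Compare the two reductants at equal concentration. If only TCEP inhibits, reduction is an unlikely cause. Inhibition of an active cysteine-free variant would strengthen that conclusion.
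4. See whether more succinate overcomes the inhibition. Competition predicts a remaining activity fraction of (Km + S)/(Km(1 + I/Ki) + S), where S is succinate, I is TCEP and Ki is its inhibition constant.
5. For evidence of binding, measure melting temperatures with about 10 mM neutralised TCEP in 50 mM sodium, using succinate as the positive control. TCEP raises the background of CPM dye, so include protein-free blanks and try 8 µg protein per 50 µl. Stabilisation suggests binding but does not give an affinity.
6. Repeat the melt with a folded binding-site mutant. A much smaller shift points to the substrate site.

This behaviour is documented for only one transporter, and how TCEP binds is unsettled, so let your own titration set the limit.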